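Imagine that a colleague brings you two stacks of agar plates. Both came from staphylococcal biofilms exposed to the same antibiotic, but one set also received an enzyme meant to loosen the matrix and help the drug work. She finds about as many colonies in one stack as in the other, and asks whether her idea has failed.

What catches a biofilm specialist's eye is that this organism grows in clusters, and the treatment attacks their glue. Ten survivors that stay together through the homogenizer make one colony. Two survivors together also make one. Equal stacks therefore need not mean equal survival.

Ask her to test the enzyme against vehicle without antibiotic, where a higher count suggests splitting. Whatever that shows, have her view the plated suspensions and, if necessary, wash and mildly sonicate them to equal particle sizes without killing cells. Only if the tie persists can she conclude that there was no detectable extra killing.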